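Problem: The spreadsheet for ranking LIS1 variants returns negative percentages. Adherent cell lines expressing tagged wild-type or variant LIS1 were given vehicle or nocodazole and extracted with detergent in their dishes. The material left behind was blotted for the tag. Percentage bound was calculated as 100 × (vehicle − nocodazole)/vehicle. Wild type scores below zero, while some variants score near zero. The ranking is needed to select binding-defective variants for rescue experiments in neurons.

Likely cause: The formula treats the nocodazole lane as a fixed background. That lane includes nuclei, whose protein content changes during treatment. LIS1, dynein, dynactin and BICD2 can all accumulate in the residue while microtubules disappear, apparently by docking at the nuclear envelope. When that gain exceeds the loss from microtubules, the score turns negative. A variant scoring zero might have balanced movements, poor envelope recruitment or little retention anywhere.

Remedy:

1. Withdraw the ranking. Setting negative values to zero or taking absolute values cannot separate the contributions.
2. Reprobe for tubulin and either MAP4 or EML4. If they dropped, the drug worked. Otherwise, titrate it by tubulin staining, beginning at 6 µM for one hour and accepting a few stable survivors.
3. Check loading against cell equivalents and a total-protein stain, and check variant expression in unextracted lysate. Never divide by dynein, which can itself respond.
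4. Relabel the blot result as net change in retained LIS1.
5. Prepare four sets of coverslips per line, covering vehicle and nocodazole with and without extraction. Stain for the tag, tubulin and a nuclear envelope marker.
6. Measure the tag along microtubules and at the nuclear rim separately. Intact cells reveal where it goes, and extracted cells reveal which pool reaches the blot.
7. Compare cell-cycle profiles among the lines. The response resembles dynein's normal recruitment to nuclear pores in G2, so differing profiles could mimic a variant effect.
8. Select variants by their localisation, listing reduced microtubule signal and reduced rim recruitment as separate phenotypes. Confirm suspected binding defects by co-sedimentation from extract cleared of nuclei, since weak interactions may not survive detergent.

Limits: Envelope recruitment of LIS1 has independent support, but the fractionation pattern rests on one human cell line. Use your wild-type coverslips to establish that it explains your blots.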